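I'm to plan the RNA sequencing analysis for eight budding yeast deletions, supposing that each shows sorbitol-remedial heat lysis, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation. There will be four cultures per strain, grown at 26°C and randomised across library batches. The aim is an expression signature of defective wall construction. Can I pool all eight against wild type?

Batch effects come to mind first, but randomisation covers those.

What bothers me is that membership of the group rests on three views of one signal. If the signal has another source, every view inherits the mistake. Optical scans of the eye do this: intact tissue alters the light's polarization and looks like a hole from several viewing planes.

My signal is wall stress. Glycerol retention gives the same three phenotypes by raising turgor, with a wall that seems to be fortified. Pooling could put overpressurised cells into my signature, and their stress transcripts would look like further confirmation.

I'll classify the strains first. Each needs a Zymolyase 20T lysis curve at 150 µg/ml, with wild-type and no-enzyme controls, and an unstressed glycerol measurement, with fps1Δ as the positive control. I'll also remove GPD1 and GPD2 together, since either deletion alone may not suppress. I'll pool only the strains with fast lysis, normal glycerol and no suppression.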